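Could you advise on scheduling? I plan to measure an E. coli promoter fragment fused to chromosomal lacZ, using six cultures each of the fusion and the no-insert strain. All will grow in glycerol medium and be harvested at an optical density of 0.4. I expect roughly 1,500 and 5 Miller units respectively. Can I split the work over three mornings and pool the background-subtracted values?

Most people would worry about growth phase varying between mornings, but your fixed harvest density covers that.

The other issue is that you are letting a control define zero, and a control that mimics the effect makes the effect look smaller. In narcoleptic mice, for instance, merely implanting a cannula and infusing vehicle so reduces attacks that a drug's suppression of them could go unseen. With reporters, the empty strain can sit a few units above an insert's real background, enough to erase a weak promoter.

That requires a signal about as small as the background, and yours is some 300 times larger. Even if insertion abolished the background entirely, you would be oversubtracting by about a third of one percent.

So go ahead. Run two independent cultures of each strain every morning, subtract that morning's no-insert mean, and combine the results with day as a block.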